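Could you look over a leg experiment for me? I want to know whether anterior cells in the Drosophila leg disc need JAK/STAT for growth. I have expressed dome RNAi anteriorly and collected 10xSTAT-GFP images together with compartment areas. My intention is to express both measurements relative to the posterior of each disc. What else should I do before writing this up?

First find out whether your knockdown changes the posterior. In the wing disc, JAK/STAT holds down expression of its ligand, Unpaired. Removing Dome or Stat92E anteriorly releases extra ligand, which drives posterior signalling above normal and can alter cell identity. I cannot assume that legs behave likewise, but if they do, your denominator has moved.

1. Compare upd in situ signal in knockdown and driver-only leg discs across the third instar. Look for stronger or more persistent anterior expression.

2. Divide each compartment's GFP and area by the corresponding values from age-matched driver-only discs. A brighter posterior together with increased anterior upd would point to escaping ligand.

3. Repeat the experiment with dominant-negative Dome lacking its cytoplasmic tail. It captures Unpaired while blocking the response, whereas RNAi lets the ligand leave. Confirm that anterior GFP falls, since the block can be weaker.

If only RNAi raises posterior activity, base your growth conclusions on the truncated receptor. If upd and the posterior measurements match controls, your internal reference is reasonable.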